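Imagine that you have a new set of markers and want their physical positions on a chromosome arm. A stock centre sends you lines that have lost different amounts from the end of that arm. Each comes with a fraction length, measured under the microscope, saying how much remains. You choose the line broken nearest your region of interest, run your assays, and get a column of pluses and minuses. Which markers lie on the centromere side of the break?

The words a cytogeneticist notices are "measured under the microscope". Banding can miss a small distal fragment that rejoined the broken end. The wheat line 4AL-13 carries such a fragment, so some of its pluses belong near the tip. Fresh DNA gives you the same pluses, and a single distal control helps only if it happens to sit on the fragment.

So we turn your column into a table. Begin with euploid, nullisomic and telosomic controls to establish the arm. Then put your chosen line beside two or more independent lines whose breaks are more distal, with one just beyond yours. For a gene you really care about, run them all.

Now think of Russian dolls. Whatever is in a short chromosome should be contained in every longer one. Read across from your line to the longest. Plus, plus, plus earns a proximal call. Minus, plus, plus is an ordinary distal marker. But plus, minus, minus cannot come from simple terminal losses in that order. Suspect a retained fragment, and let the other lines locate the marker. If just one marker behaves this way, retest it. If many do, you have evidence of a rearrangement, and they get a separate bin.

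Could you check with a shorter chromosome instead? No. The marker would be absent, and you would happily place it between the two breaks.

With many markers, go on to shuffle the columns until you have the fewest nesting violations. This gives you the breakpoint order and the content of each line, either of which may disagree with the label.

Last, before selecting flanking markers, consult an assembly, a genetic map or a radiation hybrid map, and see whether homoeologous positions agree. Most lines will probably behave, and we have no general error rate. Rely on one alone only when dense genotyping has verified its structure.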